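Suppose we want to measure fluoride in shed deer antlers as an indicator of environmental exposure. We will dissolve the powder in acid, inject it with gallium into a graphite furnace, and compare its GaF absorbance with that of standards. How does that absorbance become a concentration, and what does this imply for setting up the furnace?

Write absorbance as A = mc + b, with sensitivity m, concentration c and overlap b. Dividing by the standards' slope requires matching m and negligible b.

In simple 0.1 mg/L fluoride solutions, choosing 1600 over 1300 °C gains no sensitivity, lets 200 mg/L calcium cut m by about a fifth, and enlarges phosphate's positive bias, probably partly through b. Antler may differ, so check recoveries with each mineral separately.

Cooling helps only partly. Standard addition measures m but leaves b, which calls for inspecting the spectrum. Hence vaporize near 1300 °C, dilute toward 0.1 mg/L, and calibrate by additions.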